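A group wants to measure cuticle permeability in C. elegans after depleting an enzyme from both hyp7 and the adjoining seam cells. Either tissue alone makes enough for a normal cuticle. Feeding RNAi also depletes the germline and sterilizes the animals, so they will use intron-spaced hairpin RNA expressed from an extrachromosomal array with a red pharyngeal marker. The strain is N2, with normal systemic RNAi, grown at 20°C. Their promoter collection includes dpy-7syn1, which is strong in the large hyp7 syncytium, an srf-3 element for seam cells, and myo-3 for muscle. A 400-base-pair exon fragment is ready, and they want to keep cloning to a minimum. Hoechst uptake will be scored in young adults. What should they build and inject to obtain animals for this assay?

Either hyp7 or the seam can supply enough enzyme, so the assay only works if both are depleted in the same animal. Excellent knockdown in hyp7 with a spared seam would give a normal cuticle and a misleading negative.

The tempting economy is a single dpy-7syn1 hairpin, leaving systemic RNAi to reach the neighbouring cells. But my expectation that silencing spreads throughout N2 comes from double-stranded RNA that is eaten or injected, and so is available outside cells for uptake. A spliced hairpin is made in the nucleus and can be diced in the cell that produced it. Some signal may escape, but competence to import RNA doesn't guarantee that hyp7 exports enough. Results differ between labs on how far hairpin silencing spreads. Adjacency doesn't provide shared cytoplasm either. Seam daughters join hyp7 during larval growth, but the remaining seam stays separate while the adult cuticle is made.

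So I want the hairpin transcribed in both tissues. Using myo-3 would make both depend on spreading, which is worse. Adding the srf-3 driver costs only one promoter swap once the inverted repeat is assembled.

Could the hairpin reach the germline and sterilize the animals anyway? It might, but I expect much less exposure than with feeding, and establishing lines will reveal any serious problem. I wouldn't change the background for that. The 400-base-pair fragment is long enough, and 20°C is unremarkable. Array mosaicism matters more, because a red pharynx doesn't guarantee that every seam cell carries the array, so penetrance may be incomplete.

I would build two plasmids carrying the same hairpin, one driven by dpy-7syn1 and one by the srf-3 element, and coinject them into N2 with the red marker to form one array. As precautions, they should score red young adults from three independent lines and compare their Hoechst uptake with marker-only animals. I am fairly confident the second construct is worth making, though the depth of knockdown remains an expectation.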